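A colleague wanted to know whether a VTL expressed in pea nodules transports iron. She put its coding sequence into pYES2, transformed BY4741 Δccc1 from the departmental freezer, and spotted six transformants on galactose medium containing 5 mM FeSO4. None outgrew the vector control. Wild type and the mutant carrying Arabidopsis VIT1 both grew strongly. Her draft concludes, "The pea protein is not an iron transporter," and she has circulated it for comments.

That conclusion needs a test in DY150 Δccc1 first, because BY4741 can conceal VTL rescue that DY150 reveals. All six transformants share one background, and strong growth with VIT1 does not guarantee that a weaker transporter would register. She should obtain the DY150 mutant and parent, rebuild her controls in them, and repeat the plates, looking for improvement over the vector-only mutant. Meanwhile, the draft should read, "The gene did not complement in BY4741, which is inconclusive because VTL rescue can depend on background." Even a second negative would not exclude transport in nodules.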